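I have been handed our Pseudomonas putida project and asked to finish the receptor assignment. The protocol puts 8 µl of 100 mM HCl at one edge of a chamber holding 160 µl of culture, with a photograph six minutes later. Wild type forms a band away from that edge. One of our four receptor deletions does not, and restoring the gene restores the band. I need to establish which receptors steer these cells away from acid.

The natural move is to add salt and buffer controls and name the bandless mutant's receptor. But our mixed dose is 100 × 8/168, or 4.8 mM, which could lower the entire chamber by about two pH units. That mutant might flee gradients perfectly well and merely behave differently in acidified medium. Neither those controls nor complementation separates the possibilities. I will titrate fresh and spent medium to check our shift.

What I really need is the immediate response at unchanged bulk pH. I will deliver 25–100 mM HCl through a microinjection needle at about 0.4 picoliters per minute into 270 µl, without pushing cells. I will film at 30 frames per second, from five seconds before insertion until 30 seconds afterward, making at least three movies per strain.

Swimmer counts near the tip, as percentages of their preinsertion mean, should fall within roughly ten seconds for wild type and hold steady for a motile, nonchemotactic control. I also need combined deletions, because receptors can cover for each other. Meanwhile, I can only call this gene required for banding after bulk acid addition.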